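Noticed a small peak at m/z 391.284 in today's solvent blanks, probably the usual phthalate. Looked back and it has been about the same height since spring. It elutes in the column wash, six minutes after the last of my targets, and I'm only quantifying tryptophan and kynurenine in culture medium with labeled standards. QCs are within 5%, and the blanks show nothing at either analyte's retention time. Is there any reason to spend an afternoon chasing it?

No, leave it. That mass fits protonated bis(2-ethylhexyl) phthalate or an isomer, a very common background ion. It is stable and elutes well away from your analytes, and your QCs and blanks show that the assay is working.

Note its retention time and typical height in the instrument log, and look again only if it grows sharply or your internal standard areas or QCs start to drift. Carry on with your samples.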